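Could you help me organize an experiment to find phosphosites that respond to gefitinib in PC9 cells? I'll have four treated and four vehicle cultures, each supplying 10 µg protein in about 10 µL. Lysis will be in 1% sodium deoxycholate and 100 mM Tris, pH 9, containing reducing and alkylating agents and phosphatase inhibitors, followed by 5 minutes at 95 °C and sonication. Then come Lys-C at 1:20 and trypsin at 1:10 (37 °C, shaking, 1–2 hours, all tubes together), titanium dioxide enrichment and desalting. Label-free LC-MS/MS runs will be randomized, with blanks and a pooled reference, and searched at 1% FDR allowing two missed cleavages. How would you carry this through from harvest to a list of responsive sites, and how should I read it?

The digestion is short, which could leave missed cleavages, but you are using plenty of enzyme on heat-denatured protein in deoxycholate, with Lys-C assisting trypsin. Your search tolerates two missed cleavages, and both groups are digested together, so 1–2 hours should serve well.

Treat matched cultures briefly, for example for an hour, to favour signalling changes over altered protein abundance. Rinse cold, lyse and heat immediately, equalize protein, and digest. Before titanium dioxide capture, add isopropanol and then acidic loading buffer to keep deoxycholate dissolved. Wash, elute, desalt and run as planned, checking blanks for carryover and the pool for drift.

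Keep sites with localization probability above about 0.75, normalize log intensities, and apply moderated tests to those measured in at least three cultures per group. List sites found in only one group separately.

Call sites responsive at an adjusted p below 0.05 and, say, a twofold change. Expect decreases on EGFR, SHC1, GAB1 and ERK where detected, and read the list as gefitinib's direct and downstream effects on the sites you measured.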